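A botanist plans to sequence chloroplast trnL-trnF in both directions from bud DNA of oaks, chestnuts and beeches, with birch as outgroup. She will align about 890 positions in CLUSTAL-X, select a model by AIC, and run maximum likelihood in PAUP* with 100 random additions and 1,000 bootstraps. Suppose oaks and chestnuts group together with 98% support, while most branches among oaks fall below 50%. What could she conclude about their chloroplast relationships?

I first wonder whether anything between bud and sequence could manufacture this pattern. Grinding these buds releases tannins and polysaccharides, and alcohol precipitation can carry them along with the DNA. They inhibit polymerase, as can leftover detergent or ethanol, but the result is weak amplification or poor reads. They would not write the same substitutions into oaks and chestnuts. Occasional polymerase errors are diluted in a directly sequenced product, and reading both strands catches most base-calling mistakes.

The extraction also releases nuclear DNA, which may contain old chloroplast insertions. To mislead her, those would have to outcompete the much more abundant true chloroplast copies in several samples. That seems unlikely, particularly if the traces are clean.

Then I consider whether the alignment and model could impose the grouping, since bootstrapping would faithfully repeat a systematic bias. That would require extensive misalignment, strong compositional differences or enough repeated substitution to attract long branches. This region evolves slowly, and oak and chestnut sequences are similar enough to align readily apart from some indels and repeats. Beech and birch are more distant, but hardly saturated. With a selected model and a thorough likelihood search, I would expect another reasonable method to recover the same strong grouping. The weak oak branches have a simpler explanation, which is that 890 positions contain few informative differences among close relatives.

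I think she can conclude that, on this locus and with birch as the root, the sampled oak and chestnut chloroplasts share a more recent ancestor with each other than with those of beech. Relationships among the oak chloroplasts remain largely unresolved, so she should collapse the branches below 50% without treating them as evidence of simultaneous divergence. The 98% value does not itself show that oaks form their own clade excluding chestnuts. Finer resolution would need more chloroplast sequence, and species relationships would need nuclear data too, because oaks exchange chloroplasts through hybridization.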